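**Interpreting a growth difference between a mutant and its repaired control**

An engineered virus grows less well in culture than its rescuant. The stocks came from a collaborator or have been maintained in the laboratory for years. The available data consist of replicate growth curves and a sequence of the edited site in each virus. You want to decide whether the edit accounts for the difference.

**Cause:** Virus stocks are produced through rounds of plaque purification and passage, which fix existing variants and introduce new ones. Vials may also be confused along the way. A pair from an experienced laboratory can thus have the intended alleles while differing by a dozen or more protein-altering mutations. These can create, exaggerate or hide a phenotype. Sequencing the edit misses them, and every replicate inherits them.

**Action:**

1. Obtain whole-genome sequences from the stocks used in the assays, plus the parent if you have it. This is the essential step. Limit passage afterwards.
2. Map all reads to a single reference. Check the edit's endpoints and search for substitutions, indels, large deletions and sequence from other sources. List unresolved regions, such as tandem repeats.
3. Tabulate each variant's coding effect and frequency, dividing the reads that support it by all reads covering the site. Intermediate frequencies point to a mixture.
4. Set the stocks side by side. A genuine rescuant retains essentially every near-fixed variant of its mutant outside the repair. Many variants private to each cast doubt on their relationship. Unshared variants might explain the growth difference, whereas shared ones cannot do so alone.
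5. If the edit is the only difference, assign the phenotype to it, allowing for effects on overlapping or nearby genes. A sequenced parent that matches is an acceptable substitute for the rescuant.
6. If other differences appear, reconstruct the pair from one clone and sequence again, since fresh constructs also acquire variants. Alternatively, check that independent mutants show the defect and several strains with an intact locus do not. A variant also found in an unaffected strain is probably not the sole cause.

**Interim reporting:** Give the measured difference, and state that verification covered only the target and that other mutations remain possible.

**Limits:** Evidence on how commonly pairs are mismatched is sparse, so rely on checking your own. Many background changes have no detectable effect, and finding some does not disprove a role for the edit. Skip resequencing if these working stocks have already been compared across their genomes.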